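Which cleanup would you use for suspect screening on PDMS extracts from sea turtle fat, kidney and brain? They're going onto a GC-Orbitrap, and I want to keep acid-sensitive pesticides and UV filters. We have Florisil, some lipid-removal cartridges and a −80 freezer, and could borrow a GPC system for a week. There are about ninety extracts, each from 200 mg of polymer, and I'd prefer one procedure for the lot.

I'd use the lipid-removal cartridges for all ninety, assuming they're the EMR-Lipid type. Well-wiped 200 mg samplers should carry only a few milligrams of lipid at most, and this cleanup avoids acid and keeps a broad range of compounds.

- Add labelled standards and exchange into about 2 mL of acetonitrile without going dry.
- Add water as the manufacturer specifies, typically 20%, pass through by gravity and rinse with the same mixture.
- Back-extract with salt and ethyl acetate/hexane, dry over sodium sulfate and concentrate to 100 to 200 µL.

First, test a spiked pool from each tissue. Very hydrophobic compounds are the likeliest losses, so include a heavy PCB and octocrylene alongside your fragile pesticides, aiming for about 70% recovery or better. Check the full scan for cholesterol, particularly in brain.

If recovery or background is poor, borrow the GPC. It's gentle and broad, but ninety runs plus calibration will fill the week. Freezing out in acetonitrile at −80 °C is a useful extra step for visibly oily extracts, though it removes cholesterol and fatty acids incompletely. I'd skip Florisil because it can retain the more polar pesticides and phenolic UV filters.

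Run sampler and cartridge blanks with each batch, keep part of each extract untreated, and have everyone avoid sunscreen and cosmetics containing UV filters.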